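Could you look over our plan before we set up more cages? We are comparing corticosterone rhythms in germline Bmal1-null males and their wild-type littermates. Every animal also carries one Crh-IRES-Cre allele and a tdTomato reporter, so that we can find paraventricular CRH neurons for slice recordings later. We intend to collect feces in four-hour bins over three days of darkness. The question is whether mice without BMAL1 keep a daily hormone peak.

Go ahead with the animals you have. A single Crh-IRES-Cre allele can mislead when it must excise floxed Bmal1, because protein may persist and the hormone rhythm looks normal. The remedy there is homozygous Cre, with matching Cre-only controls, and a stain to check it, since labs disagree. Your null allele is inherited, so BMAL1 loss does not depend on recombination. Cre merely labels cells. Keep it heterozygous in both groups, sample as planned, and compare each mouse's amplitude and peak timing. Interpret any difference as an effect of whole-body loss.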